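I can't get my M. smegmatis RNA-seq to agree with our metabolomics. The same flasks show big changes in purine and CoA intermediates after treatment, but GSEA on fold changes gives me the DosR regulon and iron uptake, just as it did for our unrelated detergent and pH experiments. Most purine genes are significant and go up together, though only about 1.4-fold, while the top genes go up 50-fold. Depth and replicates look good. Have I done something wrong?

Probably not, and your datasets already agree on purines. A coordinated 1.4-fold rise across a pathway whose metabolites also change is a good lead. The likely trouble is the ranking: fold changes partly reflect each gene's general variability across conditions, its transcriptional plasticity, so GSEA favours regulons with huge dynamic ranges. DosR and iron uptake respond to many disturbances, whereas core biosynthetic genes usually move within narrow limits.

I'd reanalyse in this order.

- Rerank by the DESeq2 Wald statistic or a moderated t, which rewards consistent changes. This takes minutes, but doesn't model plasticity, so DosR may still come top.
- Check the gene sets. KEGG purine metabolism mixes synthesis, salvage and degradation, which can dilute your signal. Define de novo purine synthesis and CoA synthesis separately, confirm that the locus tags map, and lower the minimum set size to about five, since a cutoff of 15 could silently exclude CoA.
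- Test those two sets directly with roast or fry in limma. These ask whether a pathway changed without making it compete against DosR, and the metabolomics gives you a reason to choose them.
- Use the detergent and pH experiments as references. Calculate each response against its own control, then contrast your treatment with the others.
- Regress out plasticity if you can gather several hundred diverse public M. smegmatis samples. Fit the genes' standard deviations of normalised log2(RPKM + 1) against their means by LOESS, taking plasticity as the residual plus the average fitted value. For your significant genes, up and down separately, fit log10 of absolute log2 fold change against log10 plasticity by LOESS. Rerun GSEA on 10^residual + 10^(mean fitted value), with each gene's original sign. This may not beat Wald ranking, so report both. If DosR drops out, it may still be responding, but no more than its plasticity predicts.

The quickest check is to plot the purine genes' log fold changes side by side for all three experiments. If they rise only with your treatment, you have evidence of specificity. If they rise in all three, a shared stress or growth effect is likelier.

Don't worry if the CoA genes stay flat, because enzyme inhibition and feedback can shift metabolite pools without altering transcription. Lay the intermediates out in pathway order and look for accumulation followed by depletion, which suggests where a block lies. Then test whether hypoxanthine or pantothenate relieves the treatment's effect, bearing in mind that pantothenate will only bypass a block upstream of it.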